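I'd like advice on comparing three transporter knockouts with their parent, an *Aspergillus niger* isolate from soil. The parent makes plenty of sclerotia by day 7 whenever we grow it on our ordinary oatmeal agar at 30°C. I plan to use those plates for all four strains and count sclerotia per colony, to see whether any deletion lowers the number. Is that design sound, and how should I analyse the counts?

Yes, go ahead on your oatmeal agar. Comparisons like this go wrong when the parent makes no sclerotia on the chosen plates, leaving nothing for a mutant to lose. That is when malt extract agar with 1% Triton X-100 is useful. Your parent already produces them dependably on the medium you will use, so a reduction will be visible without an inducer.

Harvest conidia from cultures of the same age and spread equal numbers, sparsely enough to give separate colonies. Put the parent and all three knockouts on one batch of agar, and incubate them together at 30°C under the same lighting. On day 7, count sclerotia per colony with a stereomicroscope and measure colony diameter, so that you can describe growth as well. Do about three independent runs.

Average the colonies for each strain within a run, and compare each knockout with that run's parent, treating runs as your replicates. Report any consistent decrease as reduced sclerotium formation on oatmeal agar, with the colony sizes beside it.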